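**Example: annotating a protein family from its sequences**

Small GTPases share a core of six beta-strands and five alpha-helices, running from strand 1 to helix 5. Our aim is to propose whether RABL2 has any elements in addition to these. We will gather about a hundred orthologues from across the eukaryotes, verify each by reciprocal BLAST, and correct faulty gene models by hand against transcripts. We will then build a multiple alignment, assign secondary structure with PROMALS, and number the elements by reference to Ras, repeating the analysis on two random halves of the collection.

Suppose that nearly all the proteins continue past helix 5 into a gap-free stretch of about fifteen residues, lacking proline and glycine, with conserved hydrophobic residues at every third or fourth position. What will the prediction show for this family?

I picture this stretch as the chain would experience it. With about 3.6 residues per helical turn, hydrophobic side chains at every third or fourth position gather on one face. Fifteen residues make roughly four turns, with no proline to interrupt hydrogen bonding and no glycine to favour disorder. Conservation without gaps suggests that this face has something to pack against.

Could the prediction merely reflect my choice of program? That would matter for a short, poorly aligned segment with mixed tendencies. Here the periodicity, composition and conservation all favour a helix, and the gene models have been checked. I'd expect other predictors to move its ends by a residue or two while agreeing on the helix itself. Agreement between the random halves will show that it doesn't depend on a few sequences.

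I also wonder whether the segment stays folded in the cell. It might rest against the GTPase core, or fold only when a partner binds. Sequence alone cannot settle that, but either behaviour is compatible with the proposed element. Similarly, it could run on from helix 5 without a clear turn, so I'd inspect the junction before fixing its boundary.

I expect PROMALS to show the usual six strands and five helices, followed by an additional conserved, amphipathic C-terminal helical segment of about four turns, recovered in both halves. I'd annotate it as a predicted helix 6 beyond the Ras core, noting that a structure would establish whether it is separate from helix 5.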